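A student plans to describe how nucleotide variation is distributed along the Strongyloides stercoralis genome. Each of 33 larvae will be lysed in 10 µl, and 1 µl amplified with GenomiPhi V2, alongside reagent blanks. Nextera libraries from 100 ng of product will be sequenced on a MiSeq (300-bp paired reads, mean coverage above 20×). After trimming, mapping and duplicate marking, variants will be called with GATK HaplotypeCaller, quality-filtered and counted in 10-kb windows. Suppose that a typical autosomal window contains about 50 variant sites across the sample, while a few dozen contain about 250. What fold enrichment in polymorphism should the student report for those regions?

The arithmetic gives 250 over 50, but I need to ask whether variants are equally detectable in both kinds of window, since only then do missed calls cancel.

My first concern is uneven GenomiPhi amplification, which could favour the same regions in every larva. To create a fivefold difference, though, typical windows would have to lose about 80% of their variants. Calling saturates with depth, so beyond roughly 15 to 20 reads, extra coverage finds little more. With mean coverage above 20× and 33 larvae in which to detect shared variants, that much loss is unlikely. A tenth of a larva should also supply tens of genome copies, limiting allele dropout, and the proofreading polymerase should add few callable errors.

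The windows might also differ in how well they match the reference. Yet 250 sites in 10 kb is only 2.5% across the whole sample, and less in any one haplotype, which 300-bp reads should map through comfortably. Collapsed paralogues could create false variants in individual windows, but these would show excess depth and heterozygosity in nearly every larva. Nothing given suggests that, and it is easily checked in the existing alignments.

I would report about fivefold enrichment in variant-site density relative to a typical autosomal window, or roughly 25 versus 5 sites per kb. Expressing the counts per callable base is sensible, but I would expect it to change that ratio only modestly.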